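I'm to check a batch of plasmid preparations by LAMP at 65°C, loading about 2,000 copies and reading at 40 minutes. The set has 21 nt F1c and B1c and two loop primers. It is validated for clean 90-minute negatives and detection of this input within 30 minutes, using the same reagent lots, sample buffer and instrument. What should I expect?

Those stems are of the conventional length, which comes from treating a fold within one strand as a duplex between two. That probably underrates their stability, and the additional bases may foster misfolding or false products. With a new set I'd try trimming both to 12-17 nt, since that often helps speed or background.

For length to mislead me here, though, this set would have to produce signal in negatives or miss my reading time. Its validation addresses both, under precisely my conditions. A long stem doesn't make every assay dirty, and direct evidence about this one outweighs a tendency among others.

I expect preparations carrying the target to be positive by 40 minutes and the rest to stay flat. I'll use the primers as they are, with the routine positive and no-template controls.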